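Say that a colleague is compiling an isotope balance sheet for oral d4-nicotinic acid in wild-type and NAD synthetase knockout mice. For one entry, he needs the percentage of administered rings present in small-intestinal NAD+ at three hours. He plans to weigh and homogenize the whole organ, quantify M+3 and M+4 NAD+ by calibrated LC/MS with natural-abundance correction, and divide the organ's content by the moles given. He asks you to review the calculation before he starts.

The usual approach is to count labeled NAD+, and its flaw appears when that count is read as the growth of the NAD+ pool. In the small intestine of synthetase knockouts, this tracer raises unlabeled NAD+, so the count misses the expansion. Your colleague, though, is asking where the administered rings are. Labeled NAD+ measures that directly, and a molecule without one of those rings does not belong in his entry, whatever produced it. His plan is right for both genotypes.

He can carry it out as follows.

1. Record the moles of tracer given to each mouse, using the molecular weight of the deuterated compound. This is the denominator.

2. At three hours, remove the small intestine, clear its contents, weigh it and freeze it promptly. The full weight is needed to scale from an aliquot to the organ.

3. Grind the tissue in ice-cold 50% methanol at 50 mg/mL. Add 600 µL of chloroform to 600 µL of homogenate, and centrifuge for 10 minutes at 13,000×g and 4 °C. Extract the aqueous phase again in the same way, dry it, take it up in water and filter it.

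4. Quantify M+3 and M+4 NAD+ against the calibration curve, with the planned correction for naturally occurring isotopes. Add the two, since a retained ring can appear at either mass.

5. Divide the labeled amount in the extract by the 30 mg of tissue it represents, and multiply by the organ's weight in milligrams.

6. Each labeled NAD+ molecule holds one administered ring, so calculate percent of dose = 100 × moles of labeled NAD+ in the organ ÷ moles of tracer given.

7. Average the individual percentages within each genotype and attach confidence intervals.

Approve the calculation as written, and have him enter the result as the share of dosed rings present in small-intestinal NAD+ at three hours.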